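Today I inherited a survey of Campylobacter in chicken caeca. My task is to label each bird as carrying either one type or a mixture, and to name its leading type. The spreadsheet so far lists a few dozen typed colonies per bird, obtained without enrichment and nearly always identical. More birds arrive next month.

What did those colonies actually sample? They represent only growth that could be picked. An equally common type could share the plate unnoticed, and the picked type might be a minority in the bird, so I cannot assign either label yet, however many more I pick.

I will split each new sample, extract DNA directly from one part, and plate the other to collect all its growth, confluent areas included. Deep porA amplicon sequencing of both will give me approximate abundance from the direct extract and culturability from the sweep.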